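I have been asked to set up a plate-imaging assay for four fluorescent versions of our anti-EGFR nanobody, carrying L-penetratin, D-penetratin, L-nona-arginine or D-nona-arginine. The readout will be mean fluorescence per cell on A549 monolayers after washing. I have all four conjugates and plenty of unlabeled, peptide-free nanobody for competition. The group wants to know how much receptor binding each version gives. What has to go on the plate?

My first thought is to run wells with and without competitor and take the difference. But that tells me what the competitor removes, without telling me where it was bound. The radiolabeled L-penetratin conjugate binds substantially to nominally receptor-negative HEK293 cells, and plain nanobody blocks part of that binding. Displaced off-target signal would inflate my answer, while incomplete competition would shrink it, so I cannot even call the difference a floor.

That behavior is known for monolayers at 37 °C with picomolar radiotracer and micromolar competitor. I don't know whether it holds under my imaging conditions, so the plate has to tell me.

First, I need cells verified to lack EGFR, ideally an A549 knockout. A line that is merely reputed to be negative could have a little receptor, and subtracting its response would then cost me real signal.

Second, every conjugate gets four sets of replicate wells: parent alone, parent with competitor, knockout alone and knockout with competitor. I will keep incubation, washing, exposure and image analysis the same throughout.

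Third, I cannot let one conjugate stand in for the rest. In the radiolabeled format, the L-nona-arginine version is not blocked on positive cells and binds negative cells almost as well. For both peptides, the D-form is more blockable on positive cells than the L-form.

Fourth, I will calculate each line's drop as fluorescence without competitor minus fluorescence with it. If the knockout drops by more than the scatter among replicates, that conjugate has blockable signal that does not depend on EGFR.

Fifth, wherever that happens, I will start by trying parent drop minus knockout drop. That assumes equal displaceable background and is not a validated correction, so it goes in a column marked as an estimate, next to the raw drop.

I will request the knockout today and draw the plate map for sixteen conditions.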